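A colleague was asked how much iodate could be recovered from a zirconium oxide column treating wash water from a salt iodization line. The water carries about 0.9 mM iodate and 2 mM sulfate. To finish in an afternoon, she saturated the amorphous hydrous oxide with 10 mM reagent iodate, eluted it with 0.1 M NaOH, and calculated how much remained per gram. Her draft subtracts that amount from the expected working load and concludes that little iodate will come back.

The subtraction should go, because it assumes that a fixed set of irreversible sites fills first under any conditions. Being hard to empty does not mean that a site fills first. The residue forms after strong, competitor-free loading and mostly disappears with weaker feed containing sulfate. Her residue could be as large as the whole working load, so the draft predicts failure for a column likely to strip cleanly. Carrying over the percentage would also understate recovery, though less severely.

She should start again with unused oxide and the wash water at its own pH, running until the outlet concentration settles at the feed value. For each fraction, she should multiply feed minus outlet concentration by volume, then add the products, including negative ones, to obtain the amount bound. After a short rinse, she should elute with 0.1 M NaOH to exhaustion. Recovery is the amount eluted divided by the amount bound.

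Several cycles are needed, since the first may recover less. Between them, she should rinse and pass 0.1 M HCl until the pH is unchanged across the bed. A few tenths of a millimole per gram should bind, and nearly all should return.

Sulfate blocking the irreversible sites remains a hypothesis. Loading at both iodate levels, with and without sulfate, would separate its effect from dilution.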